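A group can top a scale because it has plenty of something irrelevant that the scale also registers.

Microbiologists estimate antibody targeting by sequencing coated and uncoated bacteria. Groups with different imbalances in sequencing depth can seem differently targeted, even after equal subsampling. One possible reason is that rare variants were already filtered out of the shallower samples.

Evolutionary biologists estimate relatedness from proteins. Slowly changing sequences can cluster convincingly, probably because fast ones pull together and leave them behind. Researchers therefore remove divergent sequences in rounds and ask whether rate alone predicts the cluster.

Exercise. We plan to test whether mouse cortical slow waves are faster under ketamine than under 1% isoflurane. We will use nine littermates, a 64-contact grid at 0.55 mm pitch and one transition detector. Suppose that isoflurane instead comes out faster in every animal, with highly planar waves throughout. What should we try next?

Solution. The conditions may differ in a hidden contributor to the score. Wave complexity stands where depth imbalance and evolutionary rate stood, and consistency, like strong support for a tree, cannot expose a systematic error. Isoflurane's less orderly fronts may gain apparent speed, probably as their timing gradients cancel, so we might abandon a correct hypothesis.

Even a shared grid can reverse the ranking, because coarse sampling makes complex waves look both quicker and more planar. Unlike sequences, these recordings cannot be reanalysed to recover the trait. Image both conditions at 0.05 mm and the same doses, then downsample gradually to 0.55 mm, rerunning detection throughout. If spacing explains isoflurane's lead, it should disappear toward fine resolution. Report crossing curves as a scale-dependent ranking.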